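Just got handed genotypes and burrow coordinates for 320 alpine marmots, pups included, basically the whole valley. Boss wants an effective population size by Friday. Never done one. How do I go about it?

Use the sibship method in COLONY, and cross-check it with the linkage disequilibrium (LD) method in NeEstimator. Both are free, and Friday is realistic.

1. Clean the genotypes. Merge duplicate animals, and drop individuals missing over about 20% of loci and loci with clear null alleles. Keep all the relatives for now, because sibling frequency within a cohort is the signal. Family structure alone can cause modest Hardy-Weinberg departures.
2. Sort animals by age and sex. Enter one year's pups as offspring and animals aged two or more as candidate parents, with about a 0.9 chance that a parent was sampled.
3. Run COLONY with full likelihood, medium length, a weak sibship prior and your lab's error rate (0.01 is a reasonable start). Allow polygamy, since extra-pair paternity occurs. Do a short test today, then three seeds overnight. If you have thousands of SNPs, thin them to a few hundred informative, well-spaced ones.
4. Check the families against the burrow coordinates. Littermates should mostly share a territory and its dominant female. Sibships scattered across the valley suggest weak markers or sample mix-ups.
5. Run NeEstimator's LD method on all adults, excluding alleles below 0.02 and taking jackknife intervals. Choose monogamy as the closer fit for marmots, but show random mating too, since that roughly halves the answer.

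The two numbers measure different things. One pup cohort gives the effective number of breeders for that year, while the adult LD figure approximates Ne per generation and often runs low with mixed ages. If you have no ages, ask for the trapping records and lead with LD meanwhile.

If you pool ages in COLONY, thin undispersed young by keeping one of each parent-offspring or full-sib pair, but only within about one territory width. Wider thinning can remove neighbouring breeders and lower the estimate, though you'd expect a rise. The best distance is uncertain for marmots, so also try half and double, reporting each estimate and sample size, and compare with Ne from lifetime breeding records if available.

For a sanity check, count the territories with pups. Each usually has one breeding pair, so the effective number of breeders should be roughly twice that count or somewhat less.

Give your boss the adult LD estimate and its interval as approximate Ne, with the breeder figure alongside, noting that immigration from neighbouring valleys can shift it.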